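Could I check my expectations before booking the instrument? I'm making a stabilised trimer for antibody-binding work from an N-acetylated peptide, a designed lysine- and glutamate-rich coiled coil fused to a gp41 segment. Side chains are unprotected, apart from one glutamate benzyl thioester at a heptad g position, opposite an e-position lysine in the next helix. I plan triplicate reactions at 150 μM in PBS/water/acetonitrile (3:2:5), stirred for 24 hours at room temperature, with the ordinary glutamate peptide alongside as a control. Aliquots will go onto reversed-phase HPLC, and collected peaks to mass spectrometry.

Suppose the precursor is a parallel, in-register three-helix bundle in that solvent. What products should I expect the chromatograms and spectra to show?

Let's draw the bundle end-on. Threefold symmetry puts each g-position thioester beside an e-position lysine on the next helix, so we have three equivalent sites. Each aminolysis makes an isopeptide bond and releases benzyl mercaptan, 124.2 Da. Three such bonds close a ring of three chains.

Could the other lysines compete? They are plentiful, but the bundle holds the intended partner at an effective concentration plausibly in the millimolar range or higher, against 150 μM peptide in solution. Reaction between bundles should therefore be minor, and the N-terminus is capped. Some attack by another nearby lysine is possible, though, and intact mass would not distinguish that isomer.

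What about water? Lysine is mostly protonated here, so hydrolysis gets a chance, and one hydrolysed site prevents ring closure. But alkyl thioesters generally hydrolyse over many days or longer near neutral pH, so we expect a small side product, while proximity favours aminolysis.

Calling the precursor mass M, we should see its peak give way to one dominant product, the triply bridged trimer at 3M − 372.6 Da, equivalent to three control peptides minus 54 Da. Early aliquots may show a singly bridged dimer at 2M − 124.2 and a doubly bridged trimer at 3M − 248.4, with some possibly remaining at 24 hours. Hydrolysis subtracts 106.2 Da per thioester, and benzyl mercaptan or its disulfide may add small UV peaks. The control should remain one peak with monomer mass, because its noncovalent bundle dissociates during HPLC.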